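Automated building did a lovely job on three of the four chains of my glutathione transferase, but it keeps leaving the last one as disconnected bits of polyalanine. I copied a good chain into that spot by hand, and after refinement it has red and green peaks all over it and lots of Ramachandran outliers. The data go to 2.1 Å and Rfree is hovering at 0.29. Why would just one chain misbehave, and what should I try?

Most likely that chain has fewer crystal contacts and is more mobile, or sits slightly differently from where you placed it. I'd work through these in order.

1. Delete it, refine and inspect the difference map. Clear helices suggest misplacement, while smeared ones suggest disorder.
2. Superpose a good dimer on its partner to position it, or search with Phaser, fixing the other three.
3. Rigid-body refine its two domains separately, then use TLS with NCS or reference-model restraints. Trim unsupported loops, especially around helix 2, which is often mobile.
4. If helices appear doubled, try two restrained copies with occupancies summing to one.
5. If nothing improves, check for twinning and pseudosymmetry with Xtriage, and test the space group with Zanuda.

If it stays weak, model only what's supported and base your conclusions on the other three.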